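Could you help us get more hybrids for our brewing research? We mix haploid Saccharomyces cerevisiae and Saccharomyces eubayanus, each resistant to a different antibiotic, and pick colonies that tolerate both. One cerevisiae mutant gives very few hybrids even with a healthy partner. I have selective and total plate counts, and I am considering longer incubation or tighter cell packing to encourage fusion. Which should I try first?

Each hybrid colony arises when two cells fuse and their product then divides many times. Your yield multiplies those two efficiencies, and closer contact mainly helps the first.

A healthy partner does not exclude trouble with the second. In Cryptococcus deneoformans, where nuclei often unite promptly, one KAR5-deficient parent means roughly three- to fourfold fewer colonies despite normal cell fusion and the species' ability to form dikaryons. Your yeasts may behave differently, so test them first.

1. Run mutant and wild-type crosses side by side, adding a two-mutant cross if available.
2. Correct for dilution, divide selective by total counts, and normalize to wild type to get R.
3. Most importantly, put a cytoplasmic fluorescent label in one parent. Find the fraction of about 100 mating pairs sharing it, and normalize likewise to get F.

If pairs are scarce or F is low, try changing mating conditions. If both are normal, R/F approximates relative outgrowth. In that case, look for unfused nuclei and follow single zygotes to confirm that they stall.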